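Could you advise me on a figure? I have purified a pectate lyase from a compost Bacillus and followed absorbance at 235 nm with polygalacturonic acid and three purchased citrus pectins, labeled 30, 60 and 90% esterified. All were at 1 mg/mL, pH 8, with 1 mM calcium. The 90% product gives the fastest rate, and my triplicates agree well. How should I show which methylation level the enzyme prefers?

Check the substrates before drawing the figure. Your 90% product may simply have the shortest chains, and chain length can predict lyase activity better than degree of methylation (DM).

Run all four on size-exclusion chromatography against pullulan standards, recording apparent number-average molecular weight (Mn) and any low-mass peaks. Labels can be wrong, so calculate DM as 100 × moles of methanol released by saponification / moles of galacturonic acid, measured colorimetrically.

Four products cannot support a regression, even in triplicate. Compare only those with similar size profiles, or expand to about fifteen and fit rate against standardized DM, its square and Mn together. Some lyases show no size effect, so this also tests whether yours does.

Next, obtain three pectins of similarly high Mn near 0, 55 and 80% DM. Assay them from 0.01 to 2 mg/mL, fit v = Vmax·S/(Km + S), and compare Km and Vmax/Km. Methylation often moves Km far more than Vmax, so your ranking could disappear or reverse at another concentration.

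Plot rate against measured DM, showing each Mn and the assay concentration. Claim a preference only if the size-controlled comparison and kinetics agree.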